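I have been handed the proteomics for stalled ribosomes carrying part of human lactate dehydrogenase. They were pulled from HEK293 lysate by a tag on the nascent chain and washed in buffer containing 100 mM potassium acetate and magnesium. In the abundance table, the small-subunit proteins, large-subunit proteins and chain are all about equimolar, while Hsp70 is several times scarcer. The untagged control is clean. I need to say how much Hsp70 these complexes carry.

Could the purification have created Hsp70 sites? That worry arises when a harsh, high-salt wash strips off the 40S, uncovering ribosomal segments that Hsp70 may grip in place of the chain. But this wash was mild, and the subunits are equimolar, so their interface is still covered.

I will therefore do the usual calculation, dividing Hsp70's intensity-based abundance (iBAQ) by the mean for large-subunit proteins. I will report the result as copies recovered per ribosome, noting that it may understate binding in cells because some Hsp70 dissociates during handling.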